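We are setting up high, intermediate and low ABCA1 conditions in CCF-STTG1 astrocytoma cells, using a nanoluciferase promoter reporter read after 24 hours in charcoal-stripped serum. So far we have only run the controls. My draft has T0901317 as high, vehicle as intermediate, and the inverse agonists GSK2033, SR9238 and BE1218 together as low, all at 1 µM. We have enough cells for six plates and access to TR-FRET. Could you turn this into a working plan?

Take BE1218 out of the low group for now. Although it shares a label and scaffold with the other two, it can partially activate this kind of reporter. My provisional order is T0901317, BE1218, vehicle, and then GSK2033 and SR9238 together. That expectation rests on limited evidence and conflicts with earlier reports, so spend your first three plates checking it.

On separate days, run curves for every ligand alongside vehicle, going up to 1 µM. Higher SR9238 concentrations can activate nanoluciferase spuriously. Calculate 100 × (compound − vehicle)/(T0901317 maximum − vehicle), and fix the groups from the values at your working dose. Values near 100 are high, smaller positive values are intermediate, and negative values are low. Keep vehicle as the baseline, and leave differences within replicate error unranked. Confirm with ABCA1 qPCR and viability.

Use TR-FRET to corroborate the assignments through SRC1 recruitment, especially to LXRβ, and test non-recruiters for antagonism of 3 µM 24-hydroxycholesterol. Let the cellular response set the level, since full recruitment need not mean full induction.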